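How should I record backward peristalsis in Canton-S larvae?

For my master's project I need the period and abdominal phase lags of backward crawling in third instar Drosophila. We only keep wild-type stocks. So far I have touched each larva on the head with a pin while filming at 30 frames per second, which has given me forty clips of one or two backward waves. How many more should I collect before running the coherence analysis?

What stands out is that your clips contain only one or two waves. You need at least three in succession, and extra clips won't lengthen the bouts. A pin touch ends immediately, so switch to a stimulus that stays with the animal.

Separate one filament from multistrand dental floss, make an overhand loop, and slide it over a blotted larva's head. Snug it around the thorax, ahead of the first abdominal denticle band, until it dents the body without cutting. Trim it and leave it on. This produces runs of 3–10 backward waves.

Film through an inverted dish thinly coated with 0.8% agarose, and run your coherence analysis against A7 on straight bouts only. Expect a period near two seconds and a lag of about a tenth of a cycle per segment.

Abdominal phases are not detectably different from those of isolated nervous systems, though the evidence is slim and speed may differ from spontaneous reversals. The knot and tension aren't standardized, so try a few animals first, and call the behavior constriction-induced.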